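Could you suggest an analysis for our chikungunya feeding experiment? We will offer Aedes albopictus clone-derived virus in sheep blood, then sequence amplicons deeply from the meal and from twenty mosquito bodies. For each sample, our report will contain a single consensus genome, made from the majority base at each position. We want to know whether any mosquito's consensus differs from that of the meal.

Most people would start by aligning each mosquito's consensus to the bloodmeal consensus and listing the differences, and that is the right approach here.

A bloodmeal needs more scrutiny when its rare variants serve as the baseline. With chikungunya in sheep blood, some batches yield surplus low-frequency G>U calls, which inflate variant counts and nucleotide diversity. For those measures, you would first compare all twelve substitution types between the meals and the mosquitoes sequenced with them.

You are keeping only the majority base. In a clone-derived meal, a position with a small minority of U calls is still read as G, so the surplus never reaches your result.

Trim the primers, map the reads, and call each consensus with the same coverage and quality requirements. Mask poorly covered positions so that missing data cannot count as change. Then align the genomes and record the position and coding effect of each difference, confirming it in the underlying reads. Use the bloodmeal consensus as your reference, with no correction.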